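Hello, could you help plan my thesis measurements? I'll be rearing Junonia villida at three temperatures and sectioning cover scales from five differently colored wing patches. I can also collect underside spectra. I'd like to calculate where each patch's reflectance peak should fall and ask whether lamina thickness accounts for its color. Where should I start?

Start by comparing measured peaks and troughs with ideal film predictions across all five patches, using instruments verified against a reference film. Junonia spectra can be roughly 60 nm redder than predicted, equivalent to about 20 nm of extra thickness, which you could mistake for a rearing effect. Not every lab sees this.

If your differences hover around zero, change nothing. If they lean consistently one way, try fitting your own offset. Its accuracy is unestablished, and it won't identify the cause or the true thickness. Retain it only if patches withheld from fitting agree better.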